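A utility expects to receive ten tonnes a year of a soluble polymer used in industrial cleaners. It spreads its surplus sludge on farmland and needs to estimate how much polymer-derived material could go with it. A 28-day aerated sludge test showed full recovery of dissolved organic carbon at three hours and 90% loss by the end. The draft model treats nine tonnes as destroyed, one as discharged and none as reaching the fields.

Lost dissolved carbon is respired, assimilated or sorbed, so removal R = M + B + S. Three-hour recovery constrains S only before fragments form. Setting its final value to zero therefore assumes the answer.

Only biological oxidation consumes oxygen, so measure both quantities in the same sealed bottles for 28 days, using 100–500 mg sludge solids/L and 2.5–4 mg solids per mg carbon. Then M ≈ (test uptake − blank uptake)/theoretical oxygen demand.

R − M approximates the sludge-bound fraction, including ordinary biomass of roughly 0.1–0.2 for degradable substances. Multiply by ten tonnes for a screening estimate, and confirm by analysing residues.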